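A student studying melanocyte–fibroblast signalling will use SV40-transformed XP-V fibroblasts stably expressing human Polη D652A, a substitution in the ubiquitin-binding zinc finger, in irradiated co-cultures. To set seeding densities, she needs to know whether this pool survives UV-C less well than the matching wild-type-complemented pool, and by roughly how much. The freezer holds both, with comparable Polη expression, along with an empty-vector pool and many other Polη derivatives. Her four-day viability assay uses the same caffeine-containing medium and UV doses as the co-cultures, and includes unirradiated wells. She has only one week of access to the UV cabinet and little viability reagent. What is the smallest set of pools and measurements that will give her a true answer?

Survival assays for Polη function rest on XP-V fibroblasts becoming markedly UV-sensitive in caffeine, with functional Polη restoring resistance. They need dividing cells and enough time for failed replication to reduce cell numbers. SV40-transformed XP-V cells grown for four days in caffeine meet those conditions. Because the medium and doses also match the co-cultures, the assay measures the difference relevant to seeding.

Unequal expression could confound a claim about the mutation, but expression is comparable, and pools average over integration sites. Whether D652A acts solely through lost ubiquitin binding is a mechanistic question that other derivatives might address. The seeding calculation depends only on how this particular pool behaves, so those derivatives add nothing.

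The empty-vector pool has the strongest claim to inclusion, since it would show how much rescue each construct provides. However, the required quantity is mutant survival relative to wild type, and the empty vector does not enter that ratio. Even equal survival would be a usable answer under these conditions, while the unirradiated wells would reveal whether the exposure had any effect.

Differences in attachment, growth or caffeine tolerance are handled by normalizing each pool to its own unirradiated wells. A viability signal combines death with slowed proliferation, which is acceptable because both determine how many fibroblasts remain. Plating, irradiating the next day and reading four days later fits within the week, and triplicate wells should resolve a difference large enough to alter seeding.

Use only the D652A and wild-type-complemented pools, in triplicate, unirradiated and at the co-culture UV doses, in the usual caffeine medium. Read viability once at four days, divide each pool's blank-corrected signal by its own unirradiated value, and take the D652A-to-wild-type ratio at each dose. That ratio can be trusted as a rough guide for setting seeding densities.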